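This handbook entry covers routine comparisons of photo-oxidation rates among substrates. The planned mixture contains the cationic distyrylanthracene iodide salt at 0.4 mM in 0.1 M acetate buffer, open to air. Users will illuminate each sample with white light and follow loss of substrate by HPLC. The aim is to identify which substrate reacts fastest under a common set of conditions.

Use the mixture as specified, without added sodium iodide. This dye needs help to assemble when it is dilute. At 0.1 mM it is dim and almost inactive in acetate, and in 1 M ascorbic acid it stays dissolved and needs added iodide to make hydrogen. This procedure uses the iodide salt at 0.4 mM in acetate, where it assembles unaided and drives photo-oxidation.

1. Prepare enough dye in buffer for the whole comparison, allowing for a final concentration of 0.4 mM. A shared batch keeps differences in preparation from appearing as differences between substrates.
2. Mix the batch before dispensing equal volumes into identical vials. Aggregates can settle, and each vial needs the same amount of catalyst.
3. Add each substrate at the same starting concentration from a small volume of stock. This keeps the dye concentration and solvent composition consistent.
4. Prepare a dark control and an illuminated control without dye for each substrate. These reveal losses that occur without photocatalysis.
5. Take a sample before switching on the lamp. It provides the starting concentration against which later samples are compared.
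6. Stir all vials at the same distance from the lamp, with equal exposure to air and at a steady temperature. Light, oxygen supply and temperature can each affect the rate.
7. Withdraw aliquots at fixed intervals, shield them from light and remove particles before injection. This stops further photoreaction and protects the column. Check that the substrate is recovered through this step, so that adsorption is not counted as oxidation.
8. Plot substrate concentration against time and fit the early linear portion. Initial slopes are least affected by substrate depletion or dye bleaching.

Repeat each substrate in independent vials, correct for losses in the controls and rank the substrates by their initial rates in the standard acetate mixture.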